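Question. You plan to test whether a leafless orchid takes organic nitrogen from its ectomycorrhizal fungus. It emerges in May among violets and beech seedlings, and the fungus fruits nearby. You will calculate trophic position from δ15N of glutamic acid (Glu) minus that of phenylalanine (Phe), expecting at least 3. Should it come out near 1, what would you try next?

Model answer. The calculation trusts a baseline measured inside the sample. When a baseline behaves otherwise than assumed, correcting by it can erase real signals. In RNA sequencing, scaling by total reads can hide correlations between genes whose counts do not follow that total.

Here the baseline is Phe. Limited measurements in fungus-fed plants put it 11–20‰ above the fungus, probably through deamination, while Glu barely changes. Subtraction therefore makes the orchid look autotrophic.

I would examine each amino acid separately, sampling young, fungus-free shoots, pure fungus and several autotrophs in replicate 2 × 2 m plots. Uptake is supported if both amino acids clearly exceed their means in the plot's autotrophs, and Phe exceeds its fungal value by more than Glu does.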